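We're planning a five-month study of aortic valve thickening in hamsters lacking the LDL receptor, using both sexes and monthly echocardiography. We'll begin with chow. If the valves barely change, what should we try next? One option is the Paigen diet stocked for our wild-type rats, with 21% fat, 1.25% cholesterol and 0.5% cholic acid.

That option would sharply raise the supply of something your animals already have trouble removing. With the exit narrowed, an input that normal animals handle easily can build to dangerous levels, turning a slow disease into an emergency.

Your hamsters clear lipoproteins slowly, and the rats' tolerance tells you little about their limit. You could lose the cohort before any valve thickens.

I can only suspect this in hamsters. In ApoE knockout rats, however, that formula can cause sudden death in every animal inside two weeks, apparently from lung edema and probably because of lipid overload. Wild-type rats eat it for months. Even in rats the reports are inconsistent, so you need your own check.

Try something gentler next, such as a cholate-free diet with less fat and cholesterol, without assuming that it is safe. Feed it to a few knockouts of each sex for four weeks or more, keeping the others on chow. Watch breathing and activity twice daily, and sample lipids beforehand, near day five and weekly. Stop if they keep rising steeply. Euthanize animals with labored breathing, necropsy casualties promptly, and reject the diet if you find edema or fat emboli.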